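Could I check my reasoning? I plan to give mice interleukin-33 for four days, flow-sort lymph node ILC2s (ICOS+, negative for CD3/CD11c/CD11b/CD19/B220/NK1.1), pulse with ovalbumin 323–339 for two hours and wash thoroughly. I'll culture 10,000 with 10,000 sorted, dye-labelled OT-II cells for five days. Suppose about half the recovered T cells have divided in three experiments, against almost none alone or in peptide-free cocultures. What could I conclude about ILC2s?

I'm starting from what this assay was built on: dendritic cells and B cells, which carry surface MHCII, supply costimulation and survive long enough to engage T cells. Do these ILC2s share those properties? Mouse lymph node ILC2s can express MHCII, though less than dendritic cells, and some carry CD80 or CD86. The peptide loads directly onto I-Ab, so no processing is needed. They may fade without added cytokines, but the important contacts happen early, and poor survival would weaken a response rather than create one.

My main worry is that a few dendritic cells could slip through the sort and take the credit. I'd roughly expect to need tens to a hundred or more per well to get this much division. A 98–99% pure sort leaves 100–200 other cells, but most should be lymphocytes, since a dendritic cell would have to appear both CD11c-negative and ICOS-positive. With ordinary doublet exclusion, I'd expect a handful at most, making them an unlikely explanation across three sorts. Reanalysing the sorted cells for CD11c-positive, MHCII-bright events would check that cheaply.

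Could ILC2 cytokines or leftover peptide do it instead? The quiet peptide-free cocultures rule out cytokines alone. Thorough washing leaves little free peptide, and sorted mouse T cells make essentially no MHCII with which to present it to each other.

So I'd conclude that lymph node ILC2s from interleukin-33-treated mice can present supplied peptide and drive antigen-specific CD4+ T cell proliferation in vitro. MHCII blockade would confirm the expected restriction. Half the recovered cells having divided means that fewer than half the starting cells probably responded, because dividers multiply. I wouldn't extend the claim to processing whole ovalbumin, to resting ILC2s or to priming in vivo, none of which this experiment tests.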